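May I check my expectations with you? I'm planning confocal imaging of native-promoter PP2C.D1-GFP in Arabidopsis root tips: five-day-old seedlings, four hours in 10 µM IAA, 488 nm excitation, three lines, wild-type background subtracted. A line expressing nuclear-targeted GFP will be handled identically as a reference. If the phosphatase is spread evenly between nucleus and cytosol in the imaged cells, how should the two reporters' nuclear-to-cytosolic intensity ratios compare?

A confocal collects light from a small, roughly fixed volume, so once background is subtracted, mean pixel intensity tracks local GFP concentration. The relative sizes of the compartments don't enter into it, as long as you use means. GFP is also about equally bright in nucleus and cytosol, since their pH is similar. Equal concentrations should therefore give about equal intensities, and taking the ratio within each cell cancels differences in expression between your three lines.

The reference is actively imported into the nucleus, so it should have bright nuclei and cytosol only a little above background. Its ratio will be large and somewhat noisy, because you're dividing by a small number.

What I'd wonder about in a plant cell is whether a cytosolic region really contains only cytosol. In a mature cell, the vacuole squeezes it into a layer thinner than the optical resolution, which dims it and can make an evenly spread protein look nuclear-enriched. But you're imaging root tips, where meristematic cells have dense cytoplasm and small vacuoles that you can draw around. Unresolved organelles will still exclude some GFP and nudge the ratio upwards, while including the dark nucleolus would nudge it down. Those shifts are modest beside the enrichment from a nuclear targeting signal.

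As for the auxin, it could alter how much fusion protein there is, but if the distribution is even, as you're supposing, that scales both compartments together.

So I'd expect PP2C.D1-GFP to give a ratio near 1, perhaps a little above, in all three lines. The nuclear GFP should be several times higher, very roughly 5 to 20 or more depending on the construct. In the images, the phosphatase will fill nucleus and cytoplasm at similar brightness, while the reference will show distinct nuclei in nearly dark cells.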